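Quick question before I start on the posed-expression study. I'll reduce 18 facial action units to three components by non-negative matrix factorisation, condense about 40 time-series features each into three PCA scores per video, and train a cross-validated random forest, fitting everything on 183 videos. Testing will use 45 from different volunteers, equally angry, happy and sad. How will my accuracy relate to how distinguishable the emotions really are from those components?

A random forest divides up the space of your three scores using the training labels, and it can only predict reliably for new people if the emotions really occupy different parts of that space. Since everything is fitted on the 183 videos, your 45 give an honest test against a chance level of one third.

Could the result mostly reflect choosing a forest? It can't manufacture separation in unseen volunteers, so it would have to be missing a boundary that another classifier could find. With three dimensions and about 60 examples per emotion, sensible classifiers should find much the same boundaries. I'd expect differences of a few percentage points, well inside the roughly 12 to 14 points either way of a 95% interval on 45 videos.

So your accuracy will be a fair estimate of how distinguishable the emotions are from the components as you've summarised them. On average it will sit below the best achievable, since compression and fitting can only lose information. Go ahead with the forest, and report the accuracy with its interval.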